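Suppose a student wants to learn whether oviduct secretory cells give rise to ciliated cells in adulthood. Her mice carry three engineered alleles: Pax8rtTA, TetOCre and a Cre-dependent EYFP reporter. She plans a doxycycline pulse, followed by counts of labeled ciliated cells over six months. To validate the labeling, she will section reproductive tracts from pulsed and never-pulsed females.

**When does this driver call for checks outside the tract?**

It does when the mouse also carries a cancer allele. Thymic epithelium recombines without doxycycline despite a clean oviduct, likely explaining the lethal thymic overgrowth with T121. Such studies need treated and untreated thymus.

**Could that affect her counts?**

No. She is activating only EYFP. Fluorescent thymic epithelium is harmless and contributes no cells to the oviduct.

**Is her validation sufficient?**

Yes. She should confirm that pulsed oviducts are labeled and unpulsed ones are not, then begin tracing.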